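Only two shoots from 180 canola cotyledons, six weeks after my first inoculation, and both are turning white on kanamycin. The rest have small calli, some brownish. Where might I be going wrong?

Your white shoots are almost certainly escapes, and my best bet is that Agrobacterium stress plus early selection is stopping transformed cells from regenerating. Dip only the petiole ends at OD600 0.1 to 0.3, co-cultivate for two days, then allow a week on timentin before adding 15 to 25 mg/L kanamycin. Include about 4 mg/L BAP and, after co-cultivation, 3 to 5 mg/L silver nitrate to counter ethylene.

Next, check your explants. Use four- to five-day seedlings, keeping 2 mm of petiole but no meristem, which produces escapes.

Run uninoculated and inoculated plates without kanamycin alongside. If only the uninoculated regenerate, soften the infection further. If both do, look at selection and T-DNA delivery. If neither does, suspect genotype or medium, and compare with Westar.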